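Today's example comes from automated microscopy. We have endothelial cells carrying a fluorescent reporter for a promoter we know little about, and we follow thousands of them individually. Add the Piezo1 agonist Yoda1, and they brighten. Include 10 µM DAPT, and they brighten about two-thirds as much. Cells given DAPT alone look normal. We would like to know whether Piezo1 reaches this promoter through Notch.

That brightness is the end of a chain that starts with calcium entering through Piezo1. One branch runs through ADAM10 and γ-secretase to Notch1, but calcium drives other branches too. Now, DAPT can reduce the entry itself by roughly 30%, so any branch could dim. Imaging more cells won't separate these explanations, and neither will your normal DAPT-only wells.

So load parallel wells with fura-2, keeping the doses and timing identical. Record a minute of baseline, add Yoda1, and integrate the baseline-subtracted 340/380 ratio over a fixed window that covers the sustained phase. Subtract the matching control without Yoda1. Your fractional loss is one minus the inhibitor area divided by the vehicle area. You need your own number, because mine rests on thin evidence, and you can't subtract either from the reporter loss, because transcription needn't track calcium linearly.

Then repeat everything with 5 µM GI254023X, which inhibits ADAM10. If cleavage stops, calcium holds and the reporter dims, you have support for the pathway. If the reporter stays bright, suspect DAPT's effect on calcium.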